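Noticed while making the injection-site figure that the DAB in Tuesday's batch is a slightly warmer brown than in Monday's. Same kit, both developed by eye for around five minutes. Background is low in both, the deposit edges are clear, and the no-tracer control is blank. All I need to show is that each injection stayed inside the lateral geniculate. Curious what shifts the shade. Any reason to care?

No, there's no reason to care here. With clear edges, low background and a blank control, both batches can show whether the injections stayed inside the geniculate.

The shade most likely reflects how much product formed, since lighter DAB deposits look golden and heavier ones dark brown. Small differences in timing, room temperature or peroxide freshness are enough to do that. If you only see it in the photographs, it's probably white balance or lamp brightness.

Photograph both batches with the same illumination and a fixed white balance, outline the nucleus, and carry on with the figure.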